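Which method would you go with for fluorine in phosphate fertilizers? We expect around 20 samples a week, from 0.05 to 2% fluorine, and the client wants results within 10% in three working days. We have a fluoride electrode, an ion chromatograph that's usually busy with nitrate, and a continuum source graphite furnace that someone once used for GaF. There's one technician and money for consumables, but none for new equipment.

I'd use the fluoride electrode. It comfortably meets your range, accuracy and turnaround, whereas GaF suffers phosphate interference and the chromatograph is better saved for occasional cross-checks.

Start with 0.5 g of ground sample in 25 mL of 2 M hydrochloric acid, shaken for an hour in capped plastic, and dilute to 250 mL. Mix an aliquot 1:1 with a strong citrate buffer (about 0.5 M) to free fluoride from aluminum and iron. Measure at pH 5.5 to 6 against matching 0.5 to 50 mg/L standards.

Include a blank, duplicate, spike and phosphate rock reference material in each batch. If the client needs total fluorine, compare each product type once against sodium hydroxide fusion, and fuse those that extract low. Two batches a week should meet the deadline.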